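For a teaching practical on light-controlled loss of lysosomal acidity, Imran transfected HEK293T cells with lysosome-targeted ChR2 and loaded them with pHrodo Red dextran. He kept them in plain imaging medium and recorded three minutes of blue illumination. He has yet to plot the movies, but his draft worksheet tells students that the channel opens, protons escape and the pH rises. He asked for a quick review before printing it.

While V-ATPase is active, an opsin's proton permeability does not predict the net change in lysosomal pH. ChR2 acidifies HEK293T lysosomes and alkalinises them only when that pump is blocked, so the worksheet probably has the direction backwards. Imran should plot his movies, remembering that brighter pHrodo means lower pH. For a drug-free rise, he should coexpress the lysosome-targeted chloride pump NpHR3.0 with lysosomal pHluorin, stimulate at 594 nm and image with dim 488 nm light. He should confirm brightening over one to three minutes, with illuminated opsin-free controls staying flat.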